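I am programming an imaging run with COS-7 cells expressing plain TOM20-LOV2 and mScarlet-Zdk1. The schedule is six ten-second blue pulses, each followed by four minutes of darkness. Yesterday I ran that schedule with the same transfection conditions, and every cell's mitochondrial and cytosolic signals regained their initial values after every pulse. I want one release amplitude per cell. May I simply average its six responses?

Yes, go ahead. Repeated responses stop being comparable when cargo is not recaptured between pulses, as can happen when the plain anchor aggregates. Your pilot already shows complete return with this cargo and schedule, so neither the construct nor the timing needs changing. Correct for background and bleaching, then measure the cytosol away from mitochondria and the nucleus. For each pulse, calculate (F_lit − F_base)/F_base, using the peak signal and the baseline just before it. Average the six values, and count each cell once in your summary.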